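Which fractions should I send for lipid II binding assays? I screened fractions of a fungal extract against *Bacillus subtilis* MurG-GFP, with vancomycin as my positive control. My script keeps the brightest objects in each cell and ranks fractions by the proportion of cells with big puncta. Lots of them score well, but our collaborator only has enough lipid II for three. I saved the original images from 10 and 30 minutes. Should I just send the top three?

Go back to the originals and score the dim signal that your script discards. Big puncta also appear with valinomycin, because depolarization clusters the fluid membrane domains in which MurG sits. Your top three could all be depolarizers that never touch lipid II.

Using only phase-dark cells, record small membrane foci and cytosolic fluorescence separately. Move fractions down the ranking if small foci survive beside the big ones. Move them up if small foci disappear, as with vancomycin. Keep those with cytosolic signal as possible nisin-like binders, although membrane damage alone might explain that appearance. Rely more on the 10-minute images, since longer depolarization also depletes small foci.

This guide rests on one drug per class, so repeat your shortlist beside valinomycin (with 300 mM KCl), vancomycin and nisin, at doses that cut growth by 50–70%. Check depolarization with DiSC3(5) and GFP-MinD. Finally, overlay GFP-MreB frames 30 seconds apart, and send the fractions that stop unclustered, membrane-bound MreB. Don't reject one merely because it also depolarizes, since nisin does both.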